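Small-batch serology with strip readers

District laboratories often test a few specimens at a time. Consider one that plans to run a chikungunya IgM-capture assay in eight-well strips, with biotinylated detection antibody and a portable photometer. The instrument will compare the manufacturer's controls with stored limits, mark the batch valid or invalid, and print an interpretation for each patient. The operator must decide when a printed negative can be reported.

Taking the printout at face value risks reporting IgM-positive patients as negative. In at least one kit of this design, the controls produce color without antigen or detection antibody, and they remain in range when weak detection antibody erases patient signals. No photometer can tell the difference.

Every batch therefore needs an independently confirmed chikungunya IgM serum. Because one serum can react while most positives are missed, each new kit or lot must first detect several known positives, weak through strong. If either check fails, withhold the negatives and retest with another lot or assay.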